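A cell biologist who finds little Hedgehog protein secreted by fly cells will naturally assume that its cholesterol anchor is holding it back. But the protein also consumes cholesterol as it matures, and when it is overexpressed, ordinary medium can provide too little. Unfinished precursor then stays inside.

Nematode larvae offer a second case. They mature on a standard ration of heat-killed bacteria, yet can arrest after a modest dilution, probably because heating has depleted essential nutrients. In each case, supply sets a ceiling that is easily read as a property of the organism.

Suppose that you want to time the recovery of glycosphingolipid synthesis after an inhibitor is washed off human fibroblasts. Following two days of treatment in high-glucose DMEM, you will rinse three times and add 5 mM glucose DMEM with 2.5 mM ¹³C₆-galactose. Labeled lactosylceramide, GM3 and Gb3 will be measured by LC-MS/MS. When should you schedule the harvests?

Before choosing times, observe that the diet gets leaner just as production is meant to resume. A process short of materials runs at the pace of its supply.

| Role | Fly cells | Larvae | Fibroblasts |
|---|---|---|---|
| Task | Process Hedgehog | Mature | Rebuild lipids |
| Shortage | Cholesterol | Probably heat-sensitive nutrients | Probably glucose |
| Misreading | Anchor retains protein | Worms cannot develop | Inhibition lingers |

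Recovery could thus look late or incomplete. The analogy can't say whether reduced tracer dilution would compensate, but the limited evidence in fibroblasts says that it doesn't. Both low-glucose and glucose-free media reportedly give much weaker labeling.

Settle the medium first, by washing into regular DMEM with 25 mM glucose and 2.5 mM tracer. Then harvest at about 7, 14, 24 and 38 hours, with untreated wells at each time. Follow M+6 and M+12 for all three lipids, plus M+18 for Gb3. Label reaches the glucose residue too, so M+6 alone would miss over 70% of labeled lactosylceramide and GM3. Sum the labeled products, and look for the interval in which their rise matches that of untreated cells.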